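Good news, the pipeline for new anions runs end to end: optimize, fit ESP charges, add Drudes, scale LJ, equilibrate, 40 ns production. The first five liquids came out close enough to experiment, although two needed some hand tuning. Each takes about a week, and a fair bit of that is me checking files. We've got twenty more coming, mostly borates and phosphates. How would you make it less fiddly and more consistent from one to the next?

I'd turn your manual checks into automatic pass or fail tests, and generate every input from one small configuration file per anion. Snakemake or signac can then run the liquids in parallel and restart failures. Keep the quantum method, charge restraints and scaling rules under version control, with your five finished liquids as regression tests.

Before dynamics, test for imaginary frequencies, incorrect total charge including Drudes, unequal charges on equivalent atoms, missing parameters and LJ scaling applied twice or to unintended pairs. Check that the force field also preserves the quantum geometry of the isolated ion. Then run a 1 to 2 ns pilot, flagging hot Drudes, large core to Drude distances, a density more than about 3% off or close contacts in the anion-anion radial distribution function that grow when Drudes are added. Have it produce a one-page report, and only open the files when something fails.

For consistency, look at what you changed in the two tuned liquids. If it was the charges, the likely cause is that ESP fits poorly determine buried atoms, which will recur with boron and phosphorus. Use RESP with symmetry constraints, over three to five conformers for flexible anions. If it was LJ terms or torsions, make the correction a shared rule for that atom type. Then rerun all five without individual tuning.

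If tetracyanoborate is on your list, give it atomic dipole moment corrected Hirshfeld (ADCH) charges from Multiwfn and scale only the cation-anion LJ well depths. ESP charges can make it cluster and diffuse too slowly once polarizable. That may not carry over to your other anions.

Take one borate and one phosphate through first, comparing RESP and ADCH on clustering, density and diffusion and settling any missing bonded terms and the boron polarizability, then freeze those choices and batch the other eighteen. Keep a few measured liquids out of the tuning to see whether the rules transfer. Predictive LJ scaling should do for most, with SAPT on a representative pair as the fallback when a whole family misses.

Finally, run production in 10 ns blocks and stop at a set uncertainty, say 0.2% for density and 10% for diffusion once the displacement is diffusive. Fluid liquids may finish early, while viscous ones may need well over 40 ns.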